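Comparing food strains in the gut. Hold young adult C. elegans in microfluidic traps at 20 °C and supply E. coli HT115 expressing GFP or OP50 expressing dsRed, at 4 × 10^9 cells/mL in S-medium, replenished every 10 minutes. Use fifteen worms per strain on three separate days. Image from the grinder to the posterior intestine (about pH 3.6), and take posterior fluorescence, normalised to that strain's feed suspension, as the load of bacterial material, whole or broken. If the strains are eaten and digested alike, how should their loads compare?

I would expect equal handling to give equal loads, provided a unit of bacterial material is as bright in the gut as in the feed. Normalising to the suspension corrects for expression and fluorophore brightness, but only at the roughly neutral pH of the bacterial cytoplasm.

What happens once the grinder breaks the cells? Their proteins meet the lumen directly. Common GFP variants have a pKa near 6, so at pH 3.6 I would expect almost complete quenching. DsRed, with a pKa of roughly 4.5, may dim too, but it tolerates acid considerably better. Could intact cells protect enough GFP to rescue the comparison? They would have to make up most of the posterior material, whereas young adults break most of the bacteria they swallow. I would therefore lose much of the material I mean to count, and lose it unequally between strains.

So I expect HT115-GFP to show a substantially lower apparent load than OP50-dsRed even with identical eating and digestion, misleadingly suggesting faster digestion of HT115. I would put the same acid-tolerant red label in both strains, or swap the labels to see whether the difference follows the fluorophore, and compare lysate fluorescence at pH 3.6 and 7.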